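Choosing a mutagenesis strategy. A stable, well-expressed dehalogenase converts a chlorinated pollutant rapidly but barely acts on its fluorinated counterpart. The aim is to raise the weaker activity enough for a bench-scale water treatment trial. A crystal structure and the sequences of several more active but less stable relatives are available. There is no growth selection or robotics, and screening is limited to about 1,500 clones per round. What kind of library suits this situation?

A small, focused library guided by the more active relatives suits this best. Build it in the stable enzyme, which can absorb destabilizing changes.

1. Align the relatives and choose six to eight positions within about 8 Å of the substrate where they differ from the parent, especially around the halide pocket. Preserve the catalytic residues.
2. Combine the parent residue and one alternative at each. Eight sites give 256 variants, about 95% covered by 770 clones.
3. For a haloacid dehalogenase, matching the pocket may not suffice. Also try swapping in each relative's last 40 or so residues, with and without its pocket substitutions. The benefit is uncertain but cheap to test.
4. Spend the remaining capacity saturating individual pocket positions, at one plate each.
5. Screen lysates for fluoride release from the actual pollutant, then recombine the winners and check stability in the trial water.

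If gains stall, try loop swaps or shuffling with the relatives. Error-prone PCR comes last, because 1,500 clones sample it too thinly.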